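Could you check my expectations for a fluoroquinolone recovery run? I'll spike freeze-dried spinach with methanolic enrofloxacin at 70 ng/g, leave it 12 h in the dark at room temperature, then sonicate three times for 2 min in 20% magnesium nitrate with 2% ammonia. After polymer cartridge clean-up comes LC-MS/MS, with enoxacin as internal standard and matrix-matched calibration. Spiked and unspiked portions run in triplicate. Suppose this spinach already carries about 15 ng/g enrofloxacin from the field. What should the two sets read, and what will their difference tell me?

The main thing to weigh is whether a 12 h spike behaves like residue that entered the growing leaf. Field residue has had longer to reach binding sites, so it could be harder to extract. However, fluoroquinolones bind largely through reversible ionic interactions and metal complexation, which your extractant is well suited to undo: concentrated magnesium competes for the drug, and ammonia helps keep it soluble. With three extractions of dried, disrupted tissue, I would expect a modest gap at most. Even extracting the field residue a fifth less efficiently would cost only 3 ng/g, and that loss would cancel in the subtraction. Degradation is unlikely to matter overnight in dry, dark material, and anything degraded in the field is already excluded from your 15 ng/g.

Calibration also deserves a check. If the standards are made in this same spinach, they contain native enrofloxacin, and reading samples against the added concentrations alone would put the unspiked set near zero. Use residue-free spinach or account for the intercept. The slope, and therefore the difference between sets, is unaffected.

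You should see about 15 ng/g unspiked and 85 ng/g spiked if recovery is near complete, with both proportionally lower otherwise. At an illustrative 90%, they would read about 13.5 and 76.5 ng/g. The difference divided by 70 ng/g gives the recovery of the added drug, here 63/70. That is recovery through extraction and clean-up if enoxacin goes in afterwards, or internal-standard-corrected recovery if it goes in at the start. It does not directly measure extraction of the field residue, but it is a reasonable guide, and the run is sound as planned.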